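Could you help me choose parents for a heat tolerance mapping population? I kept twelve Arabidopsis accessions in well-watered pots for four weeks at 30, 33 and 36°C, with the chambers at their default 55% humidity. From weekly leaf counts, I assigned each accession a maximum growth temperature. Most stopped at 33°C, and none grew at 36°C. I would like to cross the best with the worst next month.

The highest temperature at which potted Arabidopsis grows depends on humidity as well as genotype. Ordinary chamber air can lower the apparent limit by perhaps 4°C, probably because leaves lose water faster than roots deliver it, however wet the soil. Your cross could therefore map tolerance of dry air.

Rescore the accessions before choosing. Start seedlings for a week at 17°C, then repeat the hot treatments at 80% relative humidity or more, logged beside the rosettes throughout. Keep the vapor pressure deficit similar across temperatures, using VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), in kPa, with T in °C and RH in percent. Standard wild type should now make leaves up to about 36°C.

Include a 33°C set at 55% as well. The 80% minimum comes from limited experience, and this will show how much humidity matters for your accessions.

Choose parents that differ reproducibly in humid heat. Cross them at ordinary temperatures, since seed yield roughly halves even at 29°C.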